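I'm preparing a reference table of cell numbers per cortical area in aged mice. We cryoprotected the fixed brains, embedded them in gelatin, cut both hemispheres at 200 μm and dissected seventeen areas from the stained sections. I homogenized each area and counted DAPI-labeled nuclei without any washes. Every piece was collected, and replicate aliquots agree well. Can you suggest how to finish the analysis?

Multiply each count by about 1.4. Sectioning and fine dissection can cost 25-30% of the nuclei without visible loss, and agreeing aliquots cannot reveal it. Show the raw counts, and label the corrected values as estimates using a borrowed factor. The evidence for that factor is thin, so allow at least 1.25-1.6. It also assumes equal proportional loss across areas.

In your next few mice, count one cortex unsectioned, with matching boundaries, and process the other as before. Calculate F = intact total / summed areas, and scale each animal's areas by its own F before averaging.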